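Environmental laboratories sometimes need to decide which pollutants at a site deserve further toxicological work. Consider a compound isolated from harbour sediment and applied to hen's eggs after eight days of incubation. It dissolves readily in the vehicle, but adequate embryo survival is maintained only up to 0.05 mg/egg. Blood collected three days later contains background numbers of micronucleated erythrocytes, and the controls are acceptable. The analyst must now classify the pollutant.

A negative classification would be premature. When strong toxicity appears below 1 mg/egg, the dose needed to produce micronuclei may be one that day-8 embryos cannot survive. The remedy is to treat fresh eggs once on day 9, when some substances are tolerated at about twice to ten times the dose.

The benefit depends on establishing a new maximum. For this pollutant, range-finding should extend above 0.5 mg/egg, solubility permitting, to locate the highest dose giving at least 40% viability. Test three or more levels up to that maximum with solvent and positive controls, assigning as many as 18 eggs to toxic levels. Sampling stays on day 11. Examine 1,000 erythrocytes from each of six living embryos per group, and apply the usual validity and significance criteria.

Treatment on three successive days is no substitute, since a larger cumulative dose has not been shown to improve detection. Experience with day 9 is itself limited, so unknown substances still begin on day 8. Comparing survival under the two schedules shows how much extra exposure has been gained.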